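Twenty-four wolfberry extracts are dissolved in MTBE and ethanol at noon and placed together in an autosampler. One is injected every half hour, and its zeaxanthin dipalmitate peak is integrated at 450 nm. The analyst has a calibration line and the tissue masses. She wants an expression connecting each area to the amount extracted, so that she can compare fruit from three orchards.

The needle samples liquid, so area is A(t) = R × C × f(t), where R is the response factor, C is the initial concentration, and f(t) is the fraction remaining intact and dissolved after t hours. Ordinary calibration reports A/R, silently assuming that f equals one.

Both oxidation and precipitation reduce f. Cooling slows the first but encourages the second, even with MTBE. For early losses, write f(t) ≈ 1 − kt, which gives A(t) ≈ RC − RCkt. Repeated injections of one extract therefore have intercept RC and slope −RCk, so percent drift per hour is 100 × slope / intercept.

At 10 °C, k can be around 0.1 per hour, probably because crystals form. Identical extracts injected four hours apart would then differ by about a third. Since k probably varies among extracts, no single correction is dependable.

The solution is to make k negligible. Hold the vials at 20 °C, and suppress oxidation separately by extracting with 0.1–0.2% butylated hydroxytoluene. Inject the strongest extract hourly from loading through twelve hours. If its slope is effectively zero, C = A/R is justified.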